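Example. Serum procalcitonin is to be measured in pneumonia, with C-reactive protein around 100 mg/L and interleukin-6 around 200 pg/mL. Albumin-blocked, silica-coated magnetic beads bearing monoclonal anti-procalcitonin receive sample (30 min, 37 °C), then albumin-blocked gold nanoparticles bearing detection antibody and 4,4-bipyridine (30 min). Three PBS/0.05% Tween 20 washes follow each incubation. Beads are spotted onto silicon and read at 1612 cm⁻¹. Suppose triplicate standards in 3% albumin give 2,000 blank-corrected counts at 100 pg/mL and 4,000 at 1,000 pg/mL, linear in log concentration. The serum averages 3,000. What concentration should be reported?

Let's start with the curve. We gain 2,000 counts for a tenfold rise in concentration, and our serum sits halfway between the two standards. Because the axis is logarithmic, halfway means the geometric mean, so we get 100 × 10^0.5, or 316 pg/mL. Now we ask whether those counts really belong to procalcitonin.

The other inflammatory proteins are the obvious worry. Interleukin-6 is present at a similar mass concentration to our analyte, so it would need substantial cross-reactivity with both antibodies, which is implausible for an unrelated protein. C-reactive protein deserves more thought, since it is in roughly 300,000-fold excess by mass. But to generate signal, it must stick to blocked beads, survive three detergent washes, then catch a gold probe and hold it through three more. We have no particular reason to expect that.

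Could serum strip the bipyridine from the gold, or could excess antigen saturate the probes and give a hook effect? We wash the serum away before adding the gold, so the probes meet neither bulk serum nor appreciable free antigen. The order of the steps takes care of both.

That leaves the difference between serum and 3% albumin during capture. On this curve, a 10% signal bias is 300 counts, which shifts the result about 1.4-fold, so we shouldn't quote many digits. Still, the albumin supplies much of serum's protein load, and nothing here points to unusual interference. Spike recovery would quantify any residual bias, but we have no grounds for applying a correction.

So, taking the 3,000 counts as blank-corrected and the serum as run undiluted like the standards, we report about 320 pg/mL, or 0.32 ng/mL.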